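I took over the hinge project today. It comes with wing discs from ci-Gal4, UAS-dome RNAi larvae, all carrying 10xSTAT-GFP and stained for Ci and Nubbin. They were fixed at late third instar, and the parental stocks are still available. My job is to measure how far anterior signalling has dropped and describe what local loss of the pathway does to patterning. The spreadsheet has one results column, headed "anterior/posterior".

That column assumes a normal posterior, and I doubt I have one. JAK/STAT restricts upd expression, so the depleted cells should be making extra Unpaired. They cannot respond to it, but posterior cells can. I expect GFP below normal in front and above normal behind. Dividing one by the other would inflate the knockdown and conceal the increase.

My first decision is the inhibitor. Switching to stat92E RNAi would release ligand too. For a local block I'll add a cross with Dome lacking its intracellular domain, which traps Upd, and accept that inhibition may be milder.

The essential repair is the baseline. I'll prepare fresh knockdowns alongside driver-only reporter discs, with matched staging and imaging. For each compartment, I'll divide background-subtracted GFP by the mean for the same region in controls.

Next I'll follow upd by in situ from early to late third instar. Its broad distal domain normally resolves into five hinge spots, so I'm looking for stronger, unresolved anterior expression. As an independent check, I'll ask whether stat92E mutant clones keep expressing upd in the pouch.

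Then I'll score posterior fate. Reduced mirror and ectopic Nubbin would suggest that extra signalling is turning notum into wing.

To test whether ligand is responsible, I'll coexpress the trap with a dome hairpin directed against the deleted intracellular region, so that the trap escapes silencing. Any ectopic wings caused by escaping Upd should vanish. That is a fate readout, so I'll measure GFP before claiming that signalling is restored.

I won't use posterior inhibition as a reciprocal control. Those cells need JAK/STAT to offset Engrailed's effects on survival and cycling, and the compartment would shrink severely.

I have no established fold change or range to expect, so both must come from my images. None of this will show that Stat92E represses upd directly.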